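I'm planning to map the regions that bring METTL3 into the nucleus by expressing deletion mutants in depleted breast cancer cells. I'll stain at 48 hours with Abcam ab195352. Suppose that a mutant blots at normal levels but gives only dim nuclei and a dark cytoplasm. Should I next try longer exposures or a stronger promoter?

You would have plenty of protein when it is unfolded, but little signal in place. That pattern suggests an obstructed binding site, which makes abundant molecules appear scarce. On dying T cells, one antibody almost loses the enzyme ADAM10 despite its rising activity, probably because the site is pressed against the membrane. Your mutant could likewise be sitting unseen in the cytoplasm, and you might discard the very import defect you want.

Change the antibody first. Though it passes knockdown validation and blots both pools, ab195352 barely stains cytoplasmic METTL3, possibly because of partners or conformation. Use Proteintech 15073-1-AP, checking that it recognises each deletion. Then confirm any cytoplasmic gain by staining a tagged version and blotting fractions with purity markers.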